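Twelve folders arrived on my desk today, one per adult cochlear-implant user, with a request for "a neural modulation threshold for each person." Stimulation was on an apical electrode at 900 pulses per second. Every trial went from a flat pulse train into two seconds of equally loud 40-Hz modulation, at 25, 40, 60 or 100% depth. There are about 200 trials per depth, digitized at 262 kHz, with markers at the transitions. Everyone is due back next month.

Those markers tempt me to average the cortical change response and see where its growth curve meets the noise. But I should expect most people to show it only at 100%, even if they encode much less. A curve through one real point and three noise values would put the threshold too high, or nowhere.

The useful data come after the marker. A 40-Hz steady-state response there shows that neurons follow the envelope, and it often survives at shallow depths. That will be my measure, provided I can exclude the implant as its source.

Cleaning comes first. I'll check in the raw traces that the artifact dies away between pulses, choose the mastoid opposite the implant with Cz as reference, and replace −100 to +900 µs around every pulse onset with a straight line before any filtering.

Next month I'll add full-depth runs at 34, 37, 40 and 43 Hz, about five minutes each. Regressing unwrapped phase lag in degrees on frequency gives latency in seconds as slope/360. Neural activity should lag by 30–50 ms, and artifact hardly at all. I also want stable phase across depths, not pinned at 0° or 180°. Contaminated cases go down as unmeasurable, however small their p-values.

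Then I'll cut out the two-second segments, each holding 80 whole cycles, discard the top 5% by peak-to-peak amplitude, and compute the complex 40-Hz coefficients. With N segments, and mean m and covariance S for the real and imaginary parts, Hotelling's T² = N·mᵀS⁻¹m. A depth passes if F = (N−2)T²/[2(N−1)], with 2 and N−2 degrees of freedom, gives p < 0.05. Random halves should agree.

My table will give each person's shallowest passing depth, noise (SD/√N, probably around 40 nV) and any deeper failures. Amplitude grows too little with depth to extrapolate. These will be upper bounds on encoding thresholds, and only behavioral testing could show how they relate to perception.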